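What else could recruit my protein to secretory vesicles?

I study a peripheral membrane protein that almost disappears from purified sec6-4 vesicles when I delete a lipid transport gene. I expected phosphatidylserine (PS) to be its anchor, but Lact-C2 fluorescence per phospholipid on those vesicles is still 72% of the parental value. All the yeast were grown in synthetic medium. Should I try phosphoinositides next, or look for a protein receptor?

Best answer: PS is still a candidate, because your mutant may expose almost none. In synthetic medium, vesicles lacking PS can give around two-thirds of the parental signal, close to your reading. That estimate is tentative, so measure it yourself.

Prepare vesicles from sec6-4 cho1Δ cells, which make no PS, alongside your two strains. Use the same probe and medium, with 1 mM ethanolamine throughout. From fluorescence per phospholipid, calculate (mutant − cho1Δ) / (parent − cho1Δ). If independent preparations give values near zero, test PS binding before looking for another anchor.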